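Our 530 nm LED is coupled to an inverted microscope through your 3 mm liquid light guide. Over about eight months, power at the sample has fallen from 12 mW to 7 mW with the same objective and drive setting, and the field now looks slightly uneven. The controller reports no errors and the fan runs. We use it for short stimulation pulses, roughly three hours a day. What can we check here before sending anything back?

The likeliest cause is an ageing or kinked light guide, since bubbles reduce transmission and make the field uneven. With the LED off, remove the guide, point one end at room light and look for bubbles, dark patches or yellowing. Clean both ends with lens tissue and isopropanol, reseat them fully and avoid tight bends.

If power stays low, borrow another guide. Recovery to around 12 mW means only the guide needs replacing. Otherwise, check the collimator focus, inspect the excitation filter and dichroic, and clean the objective. Confirm that the meter is set to 530 nm.

LED wear is less likely with your usage. If output directly from the source is also below specification, send us those readings and the serial number before returning it.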